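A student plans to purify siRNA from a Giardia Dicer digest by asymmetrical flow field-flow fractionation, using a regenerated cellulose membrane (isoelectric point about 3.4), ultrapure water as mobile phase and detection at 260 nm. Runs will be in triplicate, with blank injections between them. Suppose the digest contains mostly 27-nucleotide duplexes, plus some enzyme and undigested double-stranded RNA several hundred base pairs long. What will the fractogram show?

I'll start with how high each species sits above the membrane, since that sets elution order. With a cross-flow velocity of roughly 10 µm/s, a 27-mer duplex diffusing at about 100 µm²/s forms a layer 10 µm thick, while the long RNA sits within about 2 µm. In buffer, that would separate them well.

In ultrapure water, however, the pH is around 5.5 to 7, so both membrane and RNA are negative, and the screening length grows from a nanometre or so to a few hundred. Repulsion then reaches a micrometre or more. That alone would shift the long RNA appreciably and the siRNA less.

The bigger problem is that the screening ions run out. One microgram of RNA carries about 3 nmol of phosphate. Focused into roughly a microlitre, that is millimolar charge against micromolar background ions, and the digest's salts wash through the membrane during focusing. Even allowing for counterion condensation, the RNA molecules repel each other strongly and the layer swells. Long RNA carries proportionally more charge, so much of the size discrimination disappears. Avoiding this would take nanogram loads, which are useless for purification.

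I also wonder whether the duplexes survive. Their own counterions and leftover magnesium may protect them initially, but dilution into water could melt some, particularly the AU-rich ones.

So I expect most of the 260 nm signal to emerge early, in or near the void peak, as a distorted, load-dependent band with siRNA and long RNA poorly resolved. The enzyme will contribute little absorbance and may co-elute. Matching triplicates and clean blanks would not establish purity. I would switch to an RNase-free buffer, such as 10 mM Tris with 50 to 100 mM NaCl, over a membrane of about 5 kDa cutoff. That should give a retained siRNA peak followed by enzyme and long RNA, which I would confirm on a native gel.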